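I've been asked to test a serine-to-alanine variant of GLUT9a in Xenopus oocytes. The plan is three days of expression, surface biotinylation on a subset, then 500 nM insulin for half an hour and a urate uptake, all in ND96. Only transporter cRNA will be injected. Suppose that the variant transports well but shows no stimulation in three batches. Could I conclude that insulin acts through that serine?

My first thought with any mutant is failed trafficking, but good transport would dispose of that. What bothers me is that I'd be interpreting silence from a pathway that I neither supply nor measure. If the surroundings keep the host's response faint, an intact target looks just like a broken one, and repeating the conditions repeats the mistake.

I'm depending on the oocyte's insulin receptor in 2 mM K⁺, where even wild-type GLUT9a barely responds, though it can rise about threefold without K⁺. The difference probably lies in signalling, but I can't exclude voltage or a direct action on the transporter. Either way, I could be crediting an irrelevant serine.

So I'll treat and assay in K⁺-free medium, bringing NaCl to 98 mM to keep it isotonic. Wild type goes beside the variant, with ND96 in parallel and untreated and water-injected groups for each buffer. I'll want to see phospho-Akt and wild-type uptake rise before believing a negative. And since K⁺ removal might shift the two proteins' baselines differently, I'll compare the picomoles of urate gained as well as the fold stimulation.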